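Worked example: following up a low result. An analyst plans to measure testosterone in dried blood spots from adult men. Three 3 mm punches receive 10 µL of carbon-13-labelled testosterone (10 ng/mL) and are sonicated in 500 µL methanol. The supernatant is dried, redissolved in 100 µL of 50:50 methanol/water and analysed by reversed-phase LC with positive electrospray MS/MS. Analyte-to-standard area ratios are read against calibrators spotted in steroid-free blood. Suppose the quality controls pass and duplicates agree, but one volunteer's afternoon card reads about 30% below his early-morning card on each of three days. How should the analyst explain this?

Let's suppose the 30% drop is false and ask what our controls could have missed. Something extracted from the afternoon cards might suppress ionisation. But carbon-13-labelled testosterone coelutes with the analyte and is suppressed equally, so the ratio holds. We would need a large effect on one form alone, on three separate afternoons, which we can dismiss.

Going further back, we reach the spot itself. Our standard is added after punching, so it cannot correct for how much blood the punches hold or how completely the dried testosterone is extracted. Duplicates could share such an error, and quality controls would miss it. However, one man's haematocrit barely changes within a day, and differences between properly filled, dried spots usually shift results by roughly 5 to 15%. We would need a much larger bias, always in the afternoon, which is unlikely unless those cards look underfilled or smeared.

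That leaves physiology. Testosterone rises during sleep, peaks in the early morning and falls through the day, and a 30% decline is plausible, especially in a younger man. We should report this as normal diurnal variation, with no implication of deficiency, and use early-morning, preferably fasting, samples for comparison with reference ranges.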